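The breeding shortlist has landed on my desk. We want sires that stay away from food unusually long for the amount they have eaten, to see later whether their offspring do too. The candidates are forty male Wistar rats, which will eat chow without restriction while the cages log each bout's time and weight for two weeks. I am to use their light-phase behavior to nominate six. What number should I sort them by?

I must get the expected wait right first, using gut fullness. For male Wistars eating chow freely in daylight hours, it predicts better than the first wait divided by first meal size, whose errors could reorder my shortlist.

I'll start each rat at zero after a long pause. At each bout, fullness becomes max(0, √last fullness − 0.00055 × gap/2)² plus grams eaten, with gap counting seconds without eating. Then I'll fit a pooled daytime line, wait = a + b × meal-end fullness.

Single waits scatter widely, so I'll average each rat's observed-minus-predicted waits over the fortnight and nominate the highest six.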